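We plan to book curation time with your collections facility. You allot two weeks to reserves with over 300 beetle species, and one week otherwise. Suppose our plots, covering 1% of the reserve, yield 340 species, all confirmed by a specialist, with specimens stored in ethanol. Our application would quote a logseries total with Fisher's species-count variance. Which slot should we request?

Misidentification could inflate a list, but your specialist's confirmation settles that.

You are basing a booking on a projection from a small fraction, and error bars that disregard the fraction can make a close decision look safe. Fisher's variance does this: it levels off at α ln 2, while the real standard error from 1% sampling is three to five times larger. Your quoted interval would indeed be too narrow.

That could change the booking only if the true total might lie on either side of 300. With 340 species in hand, the reserve cannot hold fewer than 340, whatever the uncertainty about those unseen. No recalculation is needed for this decision. Request the two-week slot, and cite the confirmed list as your grounds.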